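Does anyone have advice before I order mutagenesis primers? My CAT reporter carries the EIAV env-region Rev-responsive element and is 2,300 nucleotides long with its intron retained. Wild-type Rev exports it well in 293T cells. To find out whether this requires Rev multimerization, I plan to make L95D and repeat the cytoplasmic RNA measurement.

Order primers that also add an SV40 nuclear localization signal at the C-terminus, before the stop codon. L95D alone mislocalizes, so it fails even where multimerization is barely needed. The fusion partly restores localization without restoring self-association. E109K is another option and localizes normally, but it is milder and can miss dependence. With either, look for a deficit clearly greater than on a short Rev-dependent control. Your fairly short RNA may well tolerate poor multimerization. Longer ones tend to be more dependent, so limit your conclusion to this reporter.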